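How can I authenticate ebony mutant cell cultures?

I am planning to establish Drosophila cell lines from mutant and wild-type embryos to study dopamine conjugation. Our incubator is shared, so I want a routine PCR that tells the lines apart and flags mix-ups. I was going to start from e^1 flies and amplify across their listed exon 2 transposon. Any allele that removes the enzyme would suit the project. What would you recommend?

**Best answer:** Start from e^11. The listed e^1 insertion is an unreliable target, because mutant DNA can give a normal-sized product there and your lines would look identical. This may not hold for every stock, as reports are mixed, so test dark adults if you prefer e^1.

Map the roughly 500 bp e^11 deletion and put primers on either side. A 1,000 bp wild-type product becomes about 500 bp, and a deliberate DNA mixture should show both. Avoid authenticating by transcript level, because e^11 can have elevated mRNA with no detectable protein.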